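A total overstates the component it is named after whenever other things enter it that the blank does not reproduce.

Body scanning provides one example. Germ-free mice have a greatly enlarged caecum, a pouch of the gut, and magnetic resonance scores a variable part of its contents as fat. Dissecting and weighing the fat depots gives a sounder comparison.

Seaweed extraction provides another. Adding calcium to a mild extract yields a pellet that is often weighed as alginate, although other polysaccharides come down too. Only analysis of its composition reveals how much alginate it holds.

**Worked case**

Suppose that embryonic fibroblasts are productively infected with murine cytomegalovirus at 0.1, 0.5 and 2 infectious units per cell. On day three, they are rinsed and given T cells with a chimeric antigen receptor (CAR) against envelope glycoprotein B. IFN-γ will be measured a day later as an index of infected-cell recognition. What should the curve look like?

The index pools every stimulus in the well, so any unintended one will swell it. Cell recognition corresponds to the fat or alginate. The surplus comes from virions released after rinsing, which carry the antigen and increase with dose. Expect a rising curve that may exaggerate cell recognition, by an amount the analogies cannot supply.

Because virions alone can drive dose-dependent cytokine release through such a CAR, the rise does not establish that cells are recognised. Include target-free wells of 50,000 T cells with zero or 0.5–8 infectious units of purified virions per cell. Read them at 24 hours beside irrelevant-CAR and non-transduced controls. Then examine the fibroblasts directly, staining them unpermeabilised for glycoprotein B and testing for lysis beyond that caused by non-transduced cells.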